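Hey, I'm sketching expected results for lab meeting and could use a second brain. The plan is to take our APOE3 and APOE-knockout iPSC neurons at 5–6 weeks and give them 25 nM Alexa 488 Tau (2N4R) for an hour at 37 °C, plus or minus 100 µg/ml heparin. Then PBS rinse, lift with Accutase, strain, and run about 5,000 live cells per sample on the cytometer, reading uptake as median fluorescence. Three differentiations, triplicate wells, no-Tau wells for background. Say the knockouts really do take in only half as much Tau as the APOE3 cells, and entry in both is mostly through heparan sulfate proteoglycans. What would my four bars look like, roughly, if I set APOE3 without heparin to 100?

On your assumptions, the knockout bar is half the APOE3 bar, and heparin flattens both. The thing that could distort that is Tau stuck to the cell surface, since the cytometer counts it too and heparin would also block it. But a lot would have to survive harvesting. Tau is disordered and very easily proteolysed, so the rinse and Accutase should strip most of it, while an hour's worth of endocytosed Tau stays protected. Any remainder is unlikely to change the pattern.

So after subtracting the no-Tau background, I'd draw roughly 100 for APOE3, 10–20 for APOE3 with heparin, 50 for knockout, and 5–10 for knockout with heparin.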